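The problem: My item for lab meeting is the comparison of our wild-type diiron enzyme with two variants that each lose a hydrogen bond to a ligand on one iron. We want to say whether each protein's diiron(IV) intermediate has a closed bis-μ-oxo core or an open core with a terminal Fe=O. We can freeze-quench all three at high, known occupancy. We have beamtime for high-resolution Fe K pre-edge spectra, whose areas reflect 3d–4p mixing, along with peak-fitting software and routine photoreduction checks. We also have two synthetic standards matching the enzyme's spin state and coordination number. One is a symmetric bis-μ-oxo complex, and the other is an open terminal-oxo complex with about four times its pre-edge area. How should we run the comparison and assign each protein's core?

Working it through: The tempting procedure is to place each protein's pre-edge area between the two standards and assign the nearer core. Its validity depends on what happens to the signal between quench and assignment.

The frozen sample contains some other iron species, but high, known occupancy allows their contribution to be subtracted. The beam can reduce iron(IV), but the routine checks address that. Spin state and coordination number affect intensity, but both are matched. Background fitting adds uncertainty, though consistent treatment should keep it well below a fourfold difference.

Each iron then contributes intensity according to its own departure from centrosymmetry, which permits 4p character to mix into the 3d orbitals. A short terminal oxo bond does this strongly. However, a bridging oxo drawn close to one iron, with longer bonds elsewhere, can also do it while the ring remains closed. The measurement finally averages both irons, discarding which one supplied the intensity. The resulting number reports local distortion and carries no direct record of whether two bridges remain.

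That matters particularly for these variants. Removing a hydrogen bond changes the donor strength of a ligand on just one iron, which can make the bridge bonds unequal. The mutation could therefore raise the area without opening anything. Even wild type sits in an asymmetric protein site, whereas the only closed standard is symmetric and probably lies near the low end of the closed range. Whether distortion could span the entire fourfold gap is uncertain, but reaching the middle would already defeat assignment by the nearer standard.

The comparison should therefore collect all five pre-edges under identical conditions, with part of the beamtime given to EXAFS on the same preparations so that the assignment rests on iron–iron distance. From general structural knowledge, a distance near 2.5 to 2.8 Å supports a closed core, while roughly 3.3 Å or more, together with a short iron–oxygen bond and a strong pre-edge, supports an open one. Confidence is high that area alone cannot establish opening. Any protein with a raised area and no resolved distance should remain unassigned.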